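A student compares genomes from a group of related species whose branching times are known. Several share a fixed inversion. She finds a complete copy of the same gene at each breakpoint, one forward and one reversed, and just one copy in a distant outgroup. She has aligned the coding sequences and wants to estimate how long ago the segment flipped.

Date the inversion from the species that share it, and treat copy divergence as an approximate maximum unless the breakpoints indicate a simultaneous origin.

**1. How does she get the two dates?**

She marks carriers on the dated tree. The inversion falls between their common ancestor and their separation from the closest noncarriers, although ancestral polymorphism can make it older. The duplication dates to T = K/(2r), where K is corrected synonymous divergence and r is the neutral rate per lineage. Continuing gene conversion would shrink T and spoil it as a maximum.

**2. Why doesn't the single-copy outgroup establish that one event did everything?**

The gene could have duplicated in tandem after the outgroup diverged. A much later break between the copies would move and reverse one, imitating staggered-break repair. Such breaks happen too readily to reject merely because they require two events, although their frequency is poorly known.

**3. What would justify using T for the inversion?**

T must fit the species interval, and alignment of both ends with the uninverted region should reveal an arbitrary copied segment, such as intergenic DNA with gene fragments. Her two complete genes instead suggest earlier duplication. Adjacent copies in a closer uninverted relative would strongly support that history.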